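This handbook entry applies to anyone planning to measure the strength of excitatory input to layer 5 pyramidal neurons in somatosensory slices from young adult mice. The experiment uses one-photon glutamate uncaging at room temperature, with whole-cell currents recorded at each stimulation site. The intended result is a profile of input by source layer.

1. Map every cell with and without silencing parvalbumin (PV) interneurons. Uncaging recruits their inhibition, and ordinary maps lack roughly a third of the layer 2/3 and layer 4 input detected during silencing.
2. Prepare by injecting PV-Cre mice with Cre-dependent eNpHR3.0 virus 2–4 weeks earlier. Check coverage of the grid, since unlabeled cells keep inhibiting. Expect about half to be labeled.
3. Shine full-field 593 nm light from 7 ms before each flash until 60 ms afterward, strongly enough to abolish evoked spikes in labeled cells. Bath GABA-A blockers are no substitute, as they risk epileptiform activity.
4. Use 50 µM D-AP5 and hold near chloride reversal to isolate fast excitation. Sum events beginning at 3–25 ms, less expected spontaneous activity. These settings work, though others may do as well.
5. Verify that the event rate regains baseline within about 10 ms, as mostly monosynaptic input should.
6. Remember that silencing might add spikes per cell or widen the excited area, so its map is not proven truer. Present both maps, layer by layer.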